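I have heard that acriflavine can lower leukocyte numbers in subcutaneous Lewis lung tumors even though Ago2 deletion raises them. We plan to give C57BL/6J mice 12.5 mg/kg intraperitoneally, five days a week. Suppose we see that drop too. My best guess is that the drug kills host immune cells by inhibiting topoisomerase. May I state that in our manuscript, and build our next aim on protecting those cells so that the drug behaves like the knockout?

No, you can offer it only as a possibility. In this system, drug and deletion each cut growth by about half, but leukocytes fall with acriflavine and rise with deletion, and only deletion needs adaptive immunity. Immune cell killing and a role for topoisomerase are both unproven. Reduced recruitment would give the same low count. The drug's route to slowing growth is also unresolved, so an aim built on protecting leukocytes would rest on a guess.

Findings vary from lab to lab, so establish the pattern yourself. Measure CD45+ cells per milligram in vehicle, drug and knockout groups on shared dates, near treatment day five and near day 17 after implantation. Then measure each intervention's growth effect against its own control in both immunocompetent and Rag2-deficient mice.

If the pattern holds, write that acriflavine reduces infiltration and slows growth independently of T and B cells. Mention toxicity and reduced recruitment as candidate explanations for the low counts, and build your next immune aim on the deletion.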